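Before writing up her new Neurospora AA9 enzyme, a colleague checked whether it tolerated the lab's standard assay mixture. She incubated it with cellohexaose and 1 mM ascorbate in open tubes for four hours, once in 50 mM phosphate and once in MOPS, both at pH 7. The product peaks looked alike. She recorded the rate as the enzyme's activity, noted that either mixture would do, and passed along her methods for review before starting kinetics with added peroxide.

No peroxide was added, so these tubes probably measured its slow generation. That leaves ample time for re-reduction and could conceal the roughly tenfold slower copper reduction that phosphate causes in some LPMOs. Phosphate can also bring earlier inactivation once peroxide drives turnover. Susceptibility is poorly mapped, so she should repeat both buffers with 100 µM ascorbate, 50–100 µM H₂O₂ and about 50 nM enzyme. She should compare initial slopes, then total turnover, adding fresh enzyme at premature plateaus to test for inactivation. Reduction needs its own comparison, ideally by anaerobic stopped-flow fluorescence.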